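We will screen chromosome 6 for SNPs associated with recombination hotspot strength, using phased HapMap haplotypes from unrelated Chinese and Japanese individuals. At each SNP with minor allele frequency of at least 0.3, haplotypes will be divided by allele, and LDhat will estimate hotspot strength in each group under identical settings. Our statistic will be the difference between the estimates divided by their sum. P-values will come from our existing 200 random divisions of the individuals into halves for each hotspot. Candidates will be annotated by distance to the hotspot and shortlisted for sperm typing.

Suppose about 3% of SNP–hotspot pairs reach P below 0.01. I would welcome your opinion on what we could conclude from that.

The obvious reading is that about three times as many pairs pass as random division would produce, so the screen has found an excess of allele-associated differences in estimated hotspot strength.

That could be undone if the reused divisions gave too narrow a null distribution. They split individuals into equal halves, whereas the real splits can be as uneven as 30:70 and can separate a person's two chromosomes. The size effect can be roughly calculated. If each estimate's variance scales inversely with group size, the variance of the difference is proportional to 1/0.3 + 1/0.7, or 4.76, at the most uneven split, against 4 for halves. The standard deviation is then about 9% larger, which under a normal approximation turns a nominal 1% into about 1.8%. At 40:60 it gives only about 1.2%, and the average across eligible SNPs should be near 1.3%. Reaching 3% would require a spread nearly 20% wider across the whole set, which the frequency cutoff makes implausible from group size alone.

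Chromosome pairing should matter less still. In unrelated, outbred people from closely related populations, a person's two haplotypes are close to independent draws, so keeping them together gives much the same null as assigning them separately.

The excess therefore stands, and the existing divisions are adequate for shortlisting. Roughly a third to a half of the passing pairs would be expected from sampling noise alone, and 200 divisions cannot finely rank the smallest P-values. Group linked SNPs, then prioritize by effect size and distance to the hotspot. You can conclude that the shortlist is enriched for associations with LD-based hotspot strength, and the planned sperm typing will establish which reflect differences in actual crossover rate.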